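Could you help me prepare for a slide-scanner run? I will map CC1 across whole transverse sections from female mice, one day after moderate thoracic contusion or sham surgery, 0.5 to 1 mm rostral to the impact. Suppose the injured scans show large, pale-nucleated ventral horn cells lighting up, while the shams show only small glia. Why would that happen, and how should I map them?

Those cells would fit a known effect: a day after contusion, CC1 staining labels nearby grey matter neurons, while shams stay clean. Nobody has established why. CC1 might bind injured neurons, or the anti-mouse secondary might detect the mouse's own IgG inside damaged cells, but neither idea has been tested.

Outline grey and white matter separately, and scan an injured no-primary control. Map sham tissue and injured white matter with CC1. In injured grey matter, also require SOX10, using a non-mouse antibody, which ought to reject neurons either way. Mark unconfirmed cells as unresolved and leave them off the oligodendrocyte map.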